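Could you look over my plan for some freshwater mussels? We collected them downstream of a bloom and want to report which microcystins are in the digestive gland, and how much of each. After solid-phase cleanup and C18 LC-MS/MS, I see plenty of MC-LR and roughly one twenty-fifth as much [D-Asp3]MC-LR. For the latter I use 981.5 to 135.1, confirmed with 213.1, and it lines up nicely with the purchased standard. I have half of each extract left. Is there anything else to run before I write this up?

Yes, rerun the extracts with different fragments. With so much MC-LR present, your small peak could include dmAdda isomers, whose missing methyl comes from the Adda backbone. They can match your standard's retention and produce both your ions, so a good match does not rule out an inflated value.

1. Make 981.5 → 539.3 your quantifier and 375.2 your qualifier. This does the most to protect the result.
2. Add channels for 553.3, 361.2 and 585.3. If all three rise under your peak, those isomers are probably there.
3. Check on your column that the analyte elutes clear of [Dha7]MC-LR, which also contributes to 539.3. Expect it near MC-LR.
4. Determine new quantitation limits in mussel matrix. Signals will be smaller, so you may need to concentrate what remains.
5. Calibrate 539.3, 375.2 and 135.1 separately, then compare the concentrations in your actual samples. I cannot predict how much interference mussels carry, but a surplus on 135.1, with the other two agreeing, would suggest some.

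Publish the 539.3 values, and describe anything supported only by 135.1 as summed isomers.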